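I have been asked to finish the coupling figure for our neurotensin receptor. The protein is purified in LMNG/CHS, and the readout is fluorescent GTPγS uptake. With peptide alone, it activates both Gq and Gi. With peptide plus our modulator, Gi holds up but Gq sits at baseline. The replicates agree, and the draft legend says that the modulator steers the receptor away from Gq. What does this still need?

Detergent can silence one coupling under one ligand condition while sparing the rest, even with CHS present. My healthy Gi signal therefore cannot vouch for the missing Gq signal, and my replicates all share the same micelles. I will move some of this preparation into bicelles and test both G proteins with no ligand, each ligand and the pair. If the pair lifts Gq above the bicelle baseline, the loss depends on the environment. If Gq stays silent there and in cells, I can argue for selectivity. Either is possible, so the legend waits.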